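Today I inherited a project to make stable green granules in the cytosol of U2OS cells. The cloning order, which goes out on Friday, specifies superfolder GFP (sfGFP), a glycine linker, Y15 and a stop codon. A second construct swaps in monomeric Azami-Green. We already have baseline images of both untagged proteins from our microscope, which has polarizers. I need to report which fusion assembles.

The most important edit is to the order itself. Both designs finish on Y15, and that position can leave assembly weak. My default will be start, Y15, short glycine linker, protein, stop. I'll also order start, protein, linker, Y15, HA, stop, and mark the HA epitope as necessary so nobody trims it. I don't know why the tail helps or whether another would do. With so little evidence behind the rule, I'll keep the original designs and compare cells of matching brightness. The tag stays at fifteen residues, since shortening it weakens assembly.

I also need different expectations for the two cargoes. sfGFP dimerizes weakly, which probably ties fibrils into visible puncta. Monomeric Azami-Green can assemble and remain diffuse, so pictures alone could make me reject a working fusion.

My checks will go in this order.

1. I'll run each cargo untagged and with a tag carrying a central proline to disrupt the strand.
2. I'll subtract the signal of untransfected cells separately from the parallel and perpendicular channels.
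3. I'll calculate anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), where G corrects unequal detection. Energy transfer between neighbors should cut r by about half for a good sfGFP fusion.
4. I'll read each image beside its r. A smooth cell with low r suggests clusters below the resolution limit. A smooth cell with control-level r sends me back to tag position and expression.
5. I'll spin lysates, expecting somewhat over half of the N-terminally tagged sfGFP to pellet and the controls to stay mostly soluble.

Tagged sfGFP granules tend to be nuclear, so I'll add a nuclear export signal. If we need more robust granules, I'll use tagged tetrameric Azami-Green as the scaffold and co-express any monomers as tagged clients. The material will be solid-like, which suits this job but rules out a reversible version.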